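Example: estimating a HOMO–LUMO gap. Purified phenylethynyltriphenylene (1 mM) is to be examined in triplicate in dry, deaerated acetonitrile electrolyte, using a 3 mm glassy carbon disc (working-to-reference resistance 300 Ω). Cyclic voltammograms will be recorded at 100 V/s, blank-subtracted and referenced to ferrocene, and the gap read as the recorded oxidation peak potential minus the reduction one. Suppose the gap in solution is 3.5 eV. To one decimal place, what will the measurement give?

A recorded peak separation contains the difference between the formal potentials, the offsets of the peaks from those potentials, and any voltage lost in the solution. Redox potentials only approximate orbital energies, but the stated 3.5 eV is already a solution gap and can reasonably be taken as the formal separation. Reversible peaks each lie about 0.03 V beyond their formal potentials. Follow-up reactions of the radical ions could pull the peaks inward and slow electron transfer could push them outward, but aromatic hydrocarbons generally transfer electrons quickly, and fast scanning limits follow-up chemistry. These effects are probably of the order of 0.1 V.

The resistance matters more, because a 3 mm disc at 100 V/s draws a large current. With an area of 0.071 cm², a concentration of 1 mM and an assumed diffusion coefficient of roughly 1.5 × 10⁻⁵ cm²/s, the Randles–Ševčík equation gives a one-electron peak near 0.7 mA. Resistive broadening lowers this to roughly 0.6 mA, which loses about 0.18 V across 300 Ω. A typical capacitance of 20 µF/cm² adds about 0.14 mA of charging current, costing another 0.04 V.

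Oxidation therefore appears roughly 0.22 V too positive and reduction roughly 0.22 V too negative, so the errors add on subtraction. Ferrocene referencing moves both peaks equally and cannot change their separation. Blank subtraction removes charging current from the plot but does not restore the potential axis.

With no resistance compensation specified, the sum is roughly 3.5 + 0.06 + 0.44 V, so the measurement will give about 4.0 eV, with an uncertainty of one or two tenths. Recovering 3.5 eV calls for iR compensation, a microelectrode, or scanning near 0.1 V/s, where the drop is only about 7 mV per peak, and using half-wave potentials wherever the waves are reversible.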